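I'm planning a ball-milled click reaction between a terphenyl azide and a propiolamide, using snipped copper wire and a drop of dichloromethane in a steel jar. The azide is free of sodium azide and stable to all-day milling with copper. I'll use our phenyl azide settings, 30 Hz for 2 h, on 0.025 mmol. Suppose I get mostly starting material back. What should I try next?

The usual suspect would be azide decomposition, but the stability you describe rules that out.

Look instead at where your stopping time comes from. It belongs to a nimbler system, and a borrowed deadline makes a low rate look like an inability to react. Pharmacologists meet this with Yoda1, which dehydrates red cells in minutes in saline but takes hours in culture medium, probably for want of calcium, and so seems useless if sampled on the saline schedule.

Phenyl azide is your saline. With the much larger terphenyl group, 2 h may show only the beginning of the reaction, and you could abandon wire that would have worked.

On copper mesh, bulky pairs can go from roughly a tenth to most of the theoretical yield with two changes: longer milling and sodium ascorbate. The second is an empirical finding, and an odd one, since metal hardly seems to need a reductant. It may release Cu(I) from the oxide surface and keep it reduced. The evidence is slim and wire presents a different surface, so treat this as a lead to test.

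Rinse the wire with 1 M HCl, water and acetone, dry it, and start with eight times the alkyne's mass. Run matched jars with and without one equivalent of ascorbate, taking quantitative NMR readings at 3, 6 and 8 h. If wire behaves like mesh, the ascorbate jar should pull ahead and its copper should look etched. Continue until conversion flattens.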